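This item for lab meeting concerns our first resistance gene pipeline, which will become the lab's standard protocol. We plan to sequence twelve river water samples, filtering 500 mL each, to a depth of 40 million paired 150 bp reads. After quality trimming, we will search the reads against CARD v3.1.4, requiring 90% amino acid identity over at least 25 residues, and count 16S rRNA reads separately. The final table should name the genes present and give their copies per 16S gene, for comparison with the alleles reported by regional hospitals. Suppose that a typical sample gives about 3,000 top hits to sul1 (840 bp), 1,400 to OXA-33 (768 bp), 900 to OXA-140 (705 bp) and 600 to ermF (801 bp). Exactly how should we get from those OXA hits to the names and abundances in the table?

You could divide each count by its reference length, normalize to 16S and list OXA-33 and OXA-140, but that assumes a top hit identifies the allele in the river.

Counting noise is minor with 1,400 and 900 hits, and your identity threshold should exclude most unrelated proteins. Resolution is the harder problem. A 150 bp read covers at most 150/3 = 50 residues, while related OXA alleles can differ at one position in the whole protein. Many reads will therefore tie, and the winner may reflect database order. Raising the identity threshold cannot separate identical stretches.

Your reference lengths add a warning. They correspond to 768/3 = 256 and 705/3 = 235 codons, whereas complete OXA proteins typically have around 265 to 280 residues. These entries may be partial sequences collecting reads from familiar full-length relatives. If so, you could wrongly conclude that the river and hospitals carry different genes, while also using the wrong lengths. Pooling everything as OXA would avoid false names but merge carbapenemases with narrow-spectrum enzymes.

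I would therefore report subfamilies. Cluster the OXA proteins in your CARD version at about 90% identity, measured over the shorter sequence, and name each group after its established full-length representative, in the form "OXA-1-like". Count each read once in the group containing its best hits, including all hits to other members, and list reads tied between groups as unresolved OXA. Put the hospital alleles into the same groups.

Calculate copies per 16S gene as (group reads / full-length representative in bp) divided by (16S reads / 16S length, about 1,540 bp), treating mates identically in both counts. Keep OXA-33 and OXA-140 only in the raw output.

Before fixing the protocol, map one sample's OXA reads to those representatives and inspect the coverage and consensus. Even coverage extending beyond the ends of the short entries would support both the grouping and the length used.

I am very confident that these top hits alone cannot establish alleles, and fairly confident that both sets will fall into common subfamilies. A hospital match will then mean a shared subfamily, with the allele unresolved.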